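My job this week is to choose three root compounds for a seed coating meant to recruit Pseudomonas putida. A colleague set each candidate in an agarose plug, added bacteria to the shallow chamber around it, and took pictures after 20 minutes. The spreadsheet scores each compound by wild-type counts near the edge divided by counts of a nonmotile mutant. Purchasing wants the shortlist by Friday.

I cannot rank these scores yet, because the winners may simply have the emptiest denominators. Nonmotile cells can be missing beside a plug and plateau farther away, probably because filling leaves stagnant liquid that only swimmers readily enter.

I will get 20-minute images of wild type around buffer plugs, bin at 10 µm from the gel boundary, scale profiles to their plateaus, and rank by candidate divided by buffer.

The evidence comes from one E. coli setup, so I will also look for an immediate mutant gap without any compound.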